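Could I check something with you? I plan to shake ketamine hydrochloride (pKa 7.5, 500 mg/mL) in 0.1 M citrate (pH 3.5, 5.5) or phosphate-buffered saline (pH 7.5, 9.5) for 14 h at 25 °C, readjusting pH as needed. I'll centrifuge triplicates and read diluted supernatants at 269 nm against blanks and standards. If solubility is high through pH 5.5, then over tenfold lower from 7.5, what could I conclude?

If I imagine this giving the wrong answer despite good blanks, standards and pH readings, I look first at what changes alongside pH. The buffer switches just where solubility falls, so could citrate be holding ketamine in solution, or phosphate precipitating it? The hydrochloride dissolves to roughly 200 mg/mL, or 0.7 M, against only 0.1 M citrate and about 0.01 M phosphate. It needs no help from citrate, and there is far too little phosphate to remove most of it. The saline's chloride is also too dilute for a tenfold common-ion effect.

The less visible step is readjusting the pH. Your load is about 1.8 M, so reaching pH 7.5 or 9.5 will take nearly one equivalent of base. With sodium hydroxide, that leaves up to 1.8 M sodium chloride, which could salt out neutral ketamine. My rough estimate is a factor of two or three, which matters for the absolute values.

Could that create the whole drop, though? With a pKa of 7.5, solubility in equilibrium with solid free base is about 101 times the intrinsic solubility at pH 5.5, twice it at 7.5, and essentially equal to it at 9.5. Ionisation alone therefore predicts up to a fiftyfold fall between 5.5 and 7.5, somewhat less if the salt's own solubility caps the acidic value. I think it very unlikely that salts would have produced a false trend.

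I would conclude that ketamine shows the pH-dependent solubility expected of a weak base: highly soluble when protonated, and precipitating as the poorly soluble free base by pH 7.5. Similar values at 3.5 and 5.5 would suggest a salt-limited plateau, with the decline starting somewhere before 7.5. I would report these as apparent solubilities at 25 °C, giving the final pH and the amount of base added.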